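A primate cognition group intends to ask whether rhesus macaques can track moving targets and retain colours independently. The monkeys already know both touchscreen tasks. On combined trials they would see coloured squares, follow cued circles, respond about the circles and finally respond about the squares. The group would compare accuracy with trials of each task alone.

The usual approach reads preserved tracking as independence, yet in adult humans this sequence often spares tracking while another arrangement impairs both tasks. Whether macaques behave likewise is untested here, so a zero cost has two possible readings.

To separate them, pilot both arrangements against single-task baselines, matching targets and exposure and requiring one answer throughout. The alternative to try first starts both tasks together, presents both probes together and then randomly cues one response. Adopt whichever reveals a tracking cost, calling it general interference. If neither does, exclude ceiling performance and add trials before inferring independence.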